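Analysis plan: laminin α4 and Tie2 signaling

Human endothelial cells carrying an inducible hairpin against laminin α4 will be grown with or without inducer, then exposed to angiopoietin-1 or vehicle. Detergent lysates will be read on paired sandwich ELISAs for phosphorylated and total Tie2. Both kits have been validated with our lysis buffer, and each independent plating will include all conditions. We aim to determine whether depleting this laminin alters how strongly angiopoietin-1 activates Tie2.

Rationale. Both ELISAs sample Tie2 from the entire cell, although added ligand reaches only the exposed portion. Matrix depletion could change that portion while total Tie2 stays constant. The usual ratio would then understate activation per accessible receptor if the portion shrank, and overstate it if it grew. The essential addition is therefore a surface measurement from every plating.

1. Seed matched wells for surface labeling in both conditions. Leave them unstimulated, because ligand can draw receptor into the cell.
2. In the signaling wells, divide phosphorylated by total Tie2 and subtract the vehicle ratio to obtain R.
3. Treat the intact matched wells with cold, membrane-impermeable biotin. Quench, lyse, reserve some input, and recover labeled proteins on streptavidin.
4. Blot the recovered proteins. Define S as Tie2 divided by transferrin receptor, and T as Tie2 in equally loaded input.
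5. Scale R, S and T to the uninduced condition from the same plating.
6. Compute R × T/S for each plating, then average. This reduces to R/S when T is unchanged.
7. Present overall phosphorylation, surface abundance and phosphorylation per surface receptor together.

Quality controls. Capture must depend on biotin and exclude cytosolic proteins, and transferrin receptor must be unaffected by induction. Additional ligand-treated wells will show whether the surface pool moves during exposure.

Follow-up. If a difference appears, we will restore hairpin-resistant laminin and ask whether surface abundance and activation both revert. We will also measure surface levels of the partner receptor Tie1, and use reconstitution in non-endothelial cells to test for tissue-specific requirements. Akt phosphorylation will be measured separately, since output may follow the uncorrected signal.

Interpretation. The index assumes that phosphorylation scales with the starting surface pool and cannot establish direct regulation. Its support comes from limited culture work on another receptor, so we will not presume a shift in either direction.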